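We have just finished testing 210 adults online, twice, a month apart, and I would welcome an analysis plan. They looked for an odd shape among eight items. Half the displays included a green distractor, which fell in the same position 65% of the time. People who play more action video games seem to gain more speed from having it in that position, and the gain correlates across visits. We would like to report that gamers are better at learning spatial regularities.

Gamers might simply differ in distractibility, since a bigger distraction cost leaves more room for gain. Your displays without green let you check. Fit absent, frequent-position and rare-position trials hierarchically, with correlated participant effects and gaming included. For every posterior draw, calculate the gain–gaming correlation with capture (rare minus absent) partialled out. If the association disappears, you cannot distinguish learning from distractibility.

Next, plot visit against visit, because several extreme players could be supplying the apparent stability. Flag squared minimum covariance determinant distances above 13.8, and present reliability and correlations with and without those people.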